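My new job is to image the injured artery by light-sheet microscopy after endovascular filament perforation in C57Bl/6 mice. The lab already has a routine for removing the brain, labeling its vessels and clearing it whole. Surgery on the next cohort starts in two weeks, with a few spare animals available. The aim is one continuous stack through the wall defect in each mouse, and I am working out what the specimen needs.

What matters most is whether the defect reaches the microscope at all. In this strain the filament usually appears to pierce the proximal intracranial internal carotid, probably because it cannot follow the sharp bend just inside the skull. Pulling the brain out could leave that segment behind, and a beautiful stack of the bifurcation would then show no hole.

I will therefore ease the brain up and, watching the artery, cut it flush with the inner opening of the carotid canal. I will keep everything through the bifurcation, plus a middle cerebral stump and the proximal anterior cerebral artery, because some tears lie farther along. Imaging will start at the proximal end. I need to see intact vessel on both sides of the breach; otherwise I will examine the stump in the skull base.

These landmarks lack histological validation, and strain or filament size may shift the site. In the spare mice, freshly euthanized, I will advance our filament about 2 mm beyond resistance, leave it there and record where it emerges.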